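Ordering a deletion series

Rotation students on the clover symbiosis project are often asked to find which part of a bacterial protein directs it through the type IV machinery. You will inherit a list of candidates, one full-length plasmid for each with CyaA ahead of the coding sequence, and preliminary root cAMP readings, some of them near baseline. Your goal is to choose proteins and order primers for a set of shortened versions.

1. Hold the deletion order until the full-length protein is demonstrably delivered, because shortening an undeliverable fusion is uninformative.
2. Give every unconfirmed candidate both an N-terminal and a C-terminal CyaA fusion. Despite the usual C-terminal signal, some substrates work well only in the latter form, and domain relatives are unreliable guides. Match promoters and backbones, and remove the intervening stop codon.
3. Verify expression and compare wild type with the secretion mutant. Plentiful protein can still be undeliverable, so one flat result remains inconclusive.
4. Run uninoculated roots and CyaA alone to fix your baseline, and a validated substrate to prove that the assay works.
5. Base deletions on whichever fusion consistently beats baseline and drops clearly in the mutant. Averaging the two would obscure this choice. If neither works despite good expression and controls, record "translocation not detected", noting both orientations and the sampling times.
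6. Consider deletions from both ends, since the successful tag position does not identify the signal. Few proteins have been compared this way, so rely on your own paired test.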